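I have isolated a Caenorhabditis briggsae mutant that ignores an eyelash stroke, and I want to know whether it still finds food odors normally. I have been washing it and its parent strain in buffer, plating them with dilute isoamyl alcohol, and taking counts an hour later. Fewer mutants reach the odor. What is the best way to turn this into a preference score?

Before choosing a score, watch a freshly washed batch under the microscope. In C. elegans, touch-insensitive mec-4 animals form clumps lasting about 15 minutes. That experience comes from one allele and may not carry over to your species. If your mutant does the same, though, it meets an older gradient than its parent does, and subtracting worms left at the origin cannot compensate.

If you see clumps, rest both strains on the assay agar, with nothing spotted, for 15 minutes or as long as the slower one needs to separate. Only then apply 1 µL of odorant and, opposite it, 1 µL of solvent. Follow 5 minutes later with 1 µL of 1 M azide on each, which avoids trapping animals during the rest. If both strains spread out immediately, the rest may be unnecessary.

Give all plates an identical run of more than 2 hours. Your score is (odor − solvent) / (odor + solvent), using only paralyzed worms in equal areas around the spots. Report the proportion captured separately, so that poor movement is not mistaken for indifference.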